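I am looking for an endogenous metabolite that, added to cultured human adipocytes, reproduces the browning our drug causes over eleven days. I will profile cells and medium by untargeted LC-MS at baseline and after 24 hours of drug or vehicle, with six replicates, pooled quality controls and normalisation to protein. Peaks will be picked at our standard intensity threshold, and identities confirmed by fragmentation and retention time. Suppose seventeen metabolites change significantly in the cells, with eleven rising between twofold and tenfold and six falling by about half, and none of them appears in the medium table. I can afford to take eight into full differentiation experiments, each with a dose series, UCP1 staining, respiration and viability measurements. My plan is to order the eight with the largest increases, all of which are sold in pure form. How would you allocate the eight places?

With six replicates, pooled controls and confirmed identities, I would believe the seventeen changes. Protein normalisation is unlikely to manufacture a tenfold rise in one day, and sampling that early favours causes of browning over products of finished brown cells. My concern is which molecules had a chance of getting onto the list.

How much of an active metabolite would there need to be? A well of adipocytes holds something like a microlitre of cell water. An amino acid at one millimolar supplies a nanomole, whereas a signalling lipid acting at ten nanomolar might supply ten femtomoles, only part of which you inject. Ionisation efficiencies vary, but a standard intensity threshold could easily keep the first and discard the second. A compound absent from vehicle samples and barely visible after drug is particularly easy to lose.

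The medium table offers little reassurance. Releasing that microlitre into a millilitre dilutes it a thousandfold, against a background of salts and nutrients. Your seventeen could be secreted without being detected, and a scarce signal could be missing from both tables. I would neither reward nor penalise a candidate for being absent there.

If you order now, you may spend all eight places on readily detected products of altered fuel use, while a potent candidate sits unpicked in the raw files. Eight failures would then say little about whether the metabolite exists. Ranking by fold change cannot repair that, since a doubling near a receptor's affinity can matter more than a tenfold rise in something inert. The same dilution argument makes the direction of change an unsafe filter. If the drug triggered secretion of a metabolite, its cellular pool could halve while its concentration outside rose, still too low to be picked. That would look exactly like one of your six decreases, and it is the exposure that adding a pure compound would reproduce. Faster consumption or slower synthesis would look the same, so export is only a possibility, but ordering increases alone would leave it untested.

I would hold the order and return to the raw files, extracting all seventeen from the medium data without a threshold and admitting any new weak peaks that are reproducible and identifiable. If you have a related drug that fails to brown these cells, measure the candidates after that treatment too, and favour changes unique to the active drug. Then assign places first to compounds that rise outside, including any that fall inside. Keep at least three of the eight for cellular decreases even if they remain undetectable in medium. That number is a judgement, but it stops the whole budget from resting on the assumption that a signal must accumulate where it is made.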